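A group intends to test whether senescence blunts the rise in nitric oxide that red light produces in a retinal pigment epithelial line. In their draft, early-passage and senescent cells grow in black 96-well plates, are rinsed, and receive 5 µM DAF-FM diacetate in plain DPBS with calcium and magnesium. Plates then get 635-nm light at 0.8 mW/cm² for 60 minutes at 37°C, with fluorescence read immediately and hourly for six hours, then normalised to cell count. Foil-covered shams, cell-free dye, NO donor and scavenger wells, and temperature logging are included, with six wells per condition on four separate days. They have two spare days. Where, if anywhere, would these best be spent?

The plate reader reports accumulated fluorescent product, formed when DAF-FM reacts with oxidation products of nitric oxide, along with background. The group wants a smaller light-induced increase to mean that senescence has weakened the response. For that, the signal must reflect nitric oxide, both populations must report it comparably, and both must remain fit to produce it.

Could light or warmth create the signal? Cell-free dye addresses direct photochemistry, the scavenger tests dependence on nitric oxide, and temperature logging covers heating, which should be slight at this irradiance. Senescent cells are larger and more autofluorescent, but their own shams account for background, and donor wells in each population can expose differences in dye responsiveness. Four independent days provide reasonable replication.

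What, though, keeps the cells in working order? They spend at least seven hours in plain DPBS, without glucose or amino acids. Nitric oxide synthase needs arginine and NADPH, and a mitochondrial response to light would also depend on metabolic state. Internal reserves may last for a while, but there is no reason to assume that early-passage and senescent cells exhaust them at the same rate. Apparent blunting could thus reflect a different tolerance of starvation.

Would the existing controls notice? Shams starve too, but cannot show what an illuminated, fed cell would have done. The donor bypasses cellular production altogether, and a cell count corrects for detachment without establishing that the remaining cells are healthy. This link is untested, although the size of any distortion is unknown.

The two days are best spent before the main experiment, comparing plain DPBS with DPBS supplemented with glucose and arginine, using both populations, light and sham, and an endpoint viability stain. If viability holds and the light responses match across buffers, the draft can run unchanged. If supplementation alters either, they should use the supplemented buffer throughout, ending the readings earlier if viability is still poor at six hours.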